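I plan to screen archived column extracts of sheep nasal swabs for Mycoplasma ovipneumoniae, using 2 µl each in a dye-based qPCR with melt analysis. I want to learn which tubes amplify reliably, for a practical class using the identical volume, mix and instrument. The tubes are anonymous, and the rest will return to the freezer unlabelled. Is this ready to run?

Best answer: Primer dimers are the obvious worry, but your melt analysis covers them. You are also putting complex extracts into a sensitive reaction, where accompanying substances can smother the signal. Nasal extracts can do this so strongly that a 1:10 dilution finds several times more positives, and even then nasopharyngeal swabs find more carriers.

That misleads only if a negative is taken to mean that the organism is absent. You are asking which tubes work under the class's exact conditions, and an inhibited tube is correctly rejected. Go ahead with 2 µl of neat extract and your normal controls, and keep the tubes that give consistent amplification with the correct melt peak.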